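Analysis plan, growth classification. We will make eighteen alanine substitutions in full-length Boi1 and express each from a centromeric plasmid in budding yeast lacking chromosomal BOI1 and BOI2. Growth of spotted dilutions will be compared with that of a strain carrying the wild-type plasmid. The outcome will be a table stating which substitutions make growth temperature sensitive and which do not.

A table based only on 26°C and 37°C could list conditional mutants as unaffected. In the BY4741/2 background, certain full-length boi1 alleles on plasmids support growth at 26°C, fail at 35°C, and support growth again at 37°C. We will therefore spot every strain beside wild type at 26, 30, 35 and 37°C and score after two days. Incomplete series will not receive a negative call. Any mutant that grows at 26°C but fails on a warmer plate where wild type grows will be classified as temperature sensitive, even if it recovers at 37°C.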